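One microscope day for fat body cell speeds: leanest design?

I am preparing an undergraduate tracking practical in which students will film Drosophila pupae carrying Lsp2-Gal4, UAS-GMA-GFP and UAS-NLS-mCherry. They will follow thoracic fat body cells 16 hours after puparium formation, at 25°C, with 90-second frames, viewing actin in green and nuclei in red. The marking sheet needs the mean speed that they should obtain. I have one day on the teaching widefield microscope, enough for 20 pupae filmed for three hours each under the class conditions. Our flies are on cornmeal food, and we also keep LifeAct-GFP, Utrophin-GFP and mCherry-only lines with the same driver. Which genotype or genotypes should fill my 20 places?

Your students will record how far a red nucleus shifts between frames, and the marking sheet has to predict the average of those measurements. That is a narrower target than the speed of an undisturbed fat body cell, and it determines which possible errors matter.

The strongest reason to divide your places would be the actin reporter. GMA, LifeAct and Utrophin probes all bind filamentous actin and can alter its behavior when strongly expressed, so the mCherry-only cells might move at a different speed. But your students will film GMA-GFP cells, and any effect of that reporter belongs in their expected answer. Splitting the day four ways would leave five relevant pupae and fifteen addressing a question the practical does not ask.

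The imaging follows the same logic. Widefield tracking misses movement in depth, 90-second intervals cut corners off winding paths, and uncertainty in locating a nucleus adds apparent movement. Illumination might also slow the cells over three hours. All of these separate measured speed from true speed, but they do so equally for you and the class, because you are using their microscope and conditions. Food and developmental stage could shift the value too, yet you are drawing on the same cornmeal-fed stock at the same age and temperature.

What remains is how the average is assembled. Cells within one pupa share its staging, mounting and health, so hundreds of tracks do not amount to hundreds of independent observations. Variation between animals is also what will make one student's correct result differ from another's. Twenty pupae would give you a standard error a little under a quarter of the between-pupa standard deviation, twice as precise as five, along with a useful picture of that spread.

Fill all 20 places with the class genotype, Lsp2-Gal4, UAS-GMA-GFP, UAS-NLS-mCherry. Track them as the students will, and put the average of the per-pupa mean speeds on the marking sheet, with the between-pupa spread setting the tolerance. I am confident this is the best use of your day.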